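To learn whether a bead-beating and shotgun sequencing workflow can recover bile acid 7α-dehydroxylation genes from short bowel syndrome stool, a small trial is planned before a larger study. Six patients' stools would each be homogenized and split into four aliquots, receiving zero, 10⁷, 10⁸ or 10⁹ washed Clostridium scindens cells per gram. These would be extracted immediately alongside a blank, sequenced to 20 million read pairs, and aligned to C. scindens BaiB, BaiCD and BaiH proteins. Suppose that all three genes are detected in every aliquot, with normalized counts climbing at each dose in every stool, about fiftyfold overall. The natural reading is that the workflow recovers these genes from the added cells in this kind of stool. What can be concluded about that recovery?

Let's start with the odd-looking part, which is that the genes turn up even in the unspiked aliquots. That could be native bai genes, related proteins attracting alignments, or some cross-contamination, which the blank would help reveal. BaiB, BaiCD and BaiH all belong to broader enzyme families, so detection alone wouldn't persuade me. But each series comes from one homogenized stool, so its background should be about the same throughout. That background can't explain all three genes climbing at every dose in all six stools.

Could the rise come from DNA that never needed extracting? The cells are washed, which should remove most free DNA, and extraction is immediate, leaving little time for growth or breakdown in the stool. Could normalization manufacture it? Adding C. scindens dilutes the other organisms' share of the reads, so their stray matches should, if anything, fall. The added cells remain the sensible source.

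Then there's the fiftyfold rise, when the nonzero doses span a hundredfold. Does that mean something is being lost? It needn't, because background lifts the bottom of the range, and the spike adds to total DNA at the top. For illustration, with 10⁹ resident cells per gram and similar genome sizes, the spike would go from about 1% to 50% of the community. That's fiftyfold with no loss at all. We don't know these stools' microbial loads, so I wouldn't read an efficiency into that number.

What about depth? A 1.5 kb gene in a roughly 4 Mb genome would get around 75 of the 20 million read pairs at 1% abundance, and fewer than one at 0.01%. The low dose could therefore be noisy in a dense stool, but noise wouldn't give the same ordering for every gene in every patient.

Incomplete lysis is still possible, since recovering a constant fraction would also give a rising curve. That would matter for percentage yield, but the reading you're proposing doesn't claim a yield, or sensitivity below the tested doses.

So I'd accept the natural reading. The workflow recovers all three genes from added C. scindens in these short bowel syndrome stools, in a dose-dependent way across 10⁷ to 10⁹ cells per gram, and the trial can go ahead as designed.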